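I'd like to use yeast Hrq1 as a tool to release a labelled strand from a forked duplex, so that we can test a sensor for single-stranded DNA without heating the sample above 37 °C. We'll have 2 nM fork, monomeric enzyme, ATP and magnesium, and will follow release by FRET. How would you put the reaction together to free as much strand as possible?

Your ingredients leave open which substrate the enzyme encounters first. When a protein is only a tool, that tends to be decided by pipetting habit, yet yield can depend on the route to a mixture as well as on its contents.

The habit with helicases is to bind the DNA and then add ATP. For Hrq1, that could cost you about half of your attainable product: a fork that is about 30% opened this way can be about 70% opened when the enzyme is incubated with ATP beforehand. The reason is unknown, and using monomer doesn't remove the difference. A faint response might then persuade you to abandon a serviceable helicase, or a good sensor.

Run a pilot in both orders. Give Hrq1 five minutes at 37 °C with ATP and magnesium and then add fork, and in parallel give it five minutes with fork and then add ATP. Finish at 100 nM enzyme, 2 mM ATP and 10 mM magnesium in each. Adopt the order with the higher FRET-derived yield, and only then ask whether reannealing accounts for the duplex that remains.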